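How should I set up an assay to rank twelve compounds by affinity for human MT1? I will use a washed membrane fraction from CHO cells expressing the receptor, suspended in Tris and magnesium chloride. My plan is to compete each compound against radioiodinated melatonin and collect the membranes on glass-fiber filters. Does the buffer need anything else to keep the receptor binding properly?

Your buffer is fine, and the standard detergent-free assay is the right one. Additives become an issue when MT1 is extracted. Receptor solubilized from Pichia in Fos-choline-14 alone forms monomers that do not bind, and it takes a little CHAPS in the mixture to obtain monomers that do. Your receptor stays in its CHO membrane from start to finish, so there is no detergent mixture to adjust. Adding detergent would risk disrupting the membranes you want to catch on the filter.

1. Suspend the membranes in 50 mM Tris-HCl, pH 7.4, with 5 mM magnesium chloride. Choose an amount that binds less than about a tenth of the added radioligand.
2. Run a time course to find how long binding takes to reach equilibrium at your assay temperature.
3. Measure a saturation curve with the same membrane batch to obtain the radioligand's Kd. Define nonspecific binding with 10 µM unlabeled melatonin.
4. Prepare about ten concentrations of each compound, spanning its expected affinity, and keep the solvent concentration equal in all wells. Include melatonin as a reference, along with wells for total and nonspecific binding.
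5. Add radioligand at a concentration near its Kd, add the membranes and incubate to equilibrium. Confirm that a longer incubation does not shift the competition curves.
6. Filter rapidly, wash with ice-cold buffer and count the filters.
7. Subtract nonspecific binding and fit each curve for its IC50. For competitive binding at one site, calculate Ki = IC50 / (1 + [L]/Kd), where [L] is the free radioligand concentration.

Repeat the assay on separate days so that you can tell real differences from scatter. Then rank the twelve compounds by Ki, lowest first, using the buffer you already planned.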